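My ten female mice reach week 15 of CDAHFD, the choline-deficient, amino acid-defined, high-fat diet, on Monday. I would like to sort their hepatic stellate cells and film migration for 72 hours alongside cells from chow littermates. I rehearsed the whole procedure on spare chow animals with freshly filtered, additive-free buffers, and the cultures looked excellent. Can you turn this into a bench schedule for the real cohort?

All your rehearsals used chow animals, so they tested your technique without testing the diseased tissue. A CDAHFD liver can seed its own culture with bacteria, probably acquired from the gut, however carefully you work.

**Prepare the buffers first.** Your digestion, wash, gradient, staining and sorting solutions each need penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. The initial EGTA solution needs none. Use these for the littermates too, since effects on migration are unknown.

**Start with one pair on Monday morning.** After EGTA, run 50 mL of collagenase I (375 U/mL) plus dispase (2 U/mL) through the diet liver at 6 mL/min. Mince it and digest for another 25 minutes at 37°C. Centrifuge at 600 g for 15 minutes, aspirate the fat and wash with PBS, which retains cells better than Gey's solution. Then load the Nycodenz gradient.

**Sort that afternoon.** Fit a 100 µm nozzle and run at 25 psi. Use the littermate to define background green fluorescence under 488 nm excitation. Expect about one diet cell in three to exceed it. These enlarged cells appear to be stellate cells that are rich in droplets despite fibrosis, so collect them apart from the blue-only cells. They break easily. Try medium side scatter on a linear 561 nm display, inspect what you collect, and reject gates dominated by opaque, uniformly bright cells.

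**Plate before leaving.** Seed from a manual viable count, because the sorter overestimates recovery. Keep antibiotics in the imaging medium in case bacteria persist, and add a well containing only buffer. Reserve cells for CD45, F4/80 and desmin co-staining, as macrophages have not been ruled out.

**Inspect daily before using the other mice.** Bacteria in the buffer well implicate reagents or handling. Bacteria only in diet wells implicate the liver, and 16S qPCR on saved tissue can help check that.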